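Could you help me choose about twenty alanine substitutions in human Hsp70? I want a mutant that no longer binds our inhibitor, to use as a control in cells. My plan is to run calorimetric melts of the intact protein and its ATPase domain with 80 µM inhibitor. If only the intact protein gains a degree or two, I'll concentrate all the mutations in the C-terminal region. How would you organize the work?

Hold the primer order until you have firmer evidence for that region. The detergent CHAPS also gives intact Hsp70 an extra 1–2°C while leaving the ATPase domain unmoved, so you could make twenty mutants around an unproven pocket.

First, expand the melts to triplicates of vehicle, inhibitor, ADP and 80 µM CHAPS on both proteins, with buffer and solvent matched. Findings vary between labs, so check what CHAPS does in yours, measuring each shift from that protein's vehicle value. A matching pattern leaves the site unsettled, though the inhibitor may still be useful. An absent or opposite detergent shift keeps the C-terminal region in contention.

Next, regardless of that result, titrate both proteins by surface plasmon resonance, halving from 200 µM as solubility allows, with ADP as the positive control. A one-site plateau should not exceed the immobilized response multiplied by the inhibitor-to-protein molecular weight ratio.

If binding levels off within that limit and requires the C-terminal region, put your substitutions there. If it never levels off, seek a structure before choosing residues.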